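Dear student,

A snail neuron alone in a dish depolarizes by a few millivolts when given a nitric oxide donor. Inside its ganglion it hardly responds, probably because its neighbours already provide a saturating amount. Stop their production, and the donor works again.

Glioblastoma cells can mislead us similarly. Medium supplemented with platelet lysate turns on their interferon signalling, through an unknown ingredient, before any test compound is added. In each case, the surroundings have started the experiment ahead of the experimenter. Now consider your project.

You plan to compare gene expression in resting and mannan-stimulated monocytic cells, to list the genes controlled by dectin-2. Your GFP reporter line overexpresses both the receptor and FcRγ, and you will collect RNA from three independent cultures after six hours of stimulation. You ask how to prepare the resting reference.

Your mannan is the donor, and the culture is the ganglion. It carries high-mannose glycans that dectin-2 can bind, and extra FcRγ probably makes that binding count. Target genes could already be on in your reference and drop off your list.

Unlike platelet lysate, those glycans can't be eliminated by switching supplements. Instead, run a pilot with 25 mM mannose as competitor, 25 mM galactose as control, and ordinary medium. Give GFP about 48 hours to fade, mock-stimulate for 16 hours, and measure by flow cytometry. If mannose alone dims the cells while sparing dectin-1 responses, treat the baseline as likely self-recognition.

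Mannose can alter metabolism, so don't assume that it provides a clean RNA reference. Consider the receptor-only line: extra adaptor can buy brightness and a lower EC50 while losing information about dose. Titrate mannan on both, and use the quieter line if it separates doses as well.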